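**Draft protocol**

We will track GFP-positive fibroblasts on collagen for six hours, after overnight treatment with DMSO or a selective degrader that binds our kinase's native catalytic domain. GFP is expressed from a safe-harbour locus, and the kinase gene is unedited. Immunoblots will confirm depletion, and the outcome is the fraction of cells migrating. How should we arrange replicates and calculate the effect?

**Comments**

Fluorescence combined with induced degradation raises the question of whether the control protein is fully functional. An attached fluorescent protein can handicap its partner, probably by its bulk, until removing that partner makes no further difference in a demanding assay. This is why degron fusions are best kept to a minimal degron and short epitope.

Here, however, nothing is attached. GFP is a separate protein, and the DMSO cells contain native kinase, so they provide the proper baseline for the usual paired design.

1. Prepare at least three independent cultures on different days, splitting each between degrader and DMSO.
2. Score migration blind, pooling fields within each culture and treatment.
3. Calculate 1 − (degrader fraction/DMSO fraction) for each culture, and report the mean with its confidence interval.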